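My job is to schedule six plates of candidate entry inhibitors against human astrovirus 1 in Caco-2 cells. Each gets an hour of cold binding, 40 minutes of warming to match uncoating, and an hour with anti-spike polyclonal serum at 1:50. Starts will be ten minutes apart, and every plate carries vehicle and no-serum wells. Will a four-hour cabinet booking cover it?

Drift between staggered plates would be the usual concern, but each carries its own controls.

The timetable does, however, rest on a duration imported from a different readout. Each way of halting a process sets its own point of no return, so measured times needn't follow the order of the underlying events.

Here uncoating supplies the duration, while serum does the halting, and it may hinder virus already on its way in, though that explanation is untested. Forty minutes would fit my booking nicely and could leave vehicle wells too sparse to reveal any inhibitor.

With this virus, antibody escape lags genome release: the half-times are roughly two hours for serum and one for a monoclonal, against 43 minutes for release. I need my serum's own value before fixing the day. I'll run a vehicle-only plate at 0, 30, 60, 120, 180 and 240 minutes, check that zero is nearly blank, and find where counts reach half those without serum. Provisionally, two hours of warming makes four hours per plate, plus 50 minutes of stagger and the washes. I'll book six hours and adjust once I have the curve.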